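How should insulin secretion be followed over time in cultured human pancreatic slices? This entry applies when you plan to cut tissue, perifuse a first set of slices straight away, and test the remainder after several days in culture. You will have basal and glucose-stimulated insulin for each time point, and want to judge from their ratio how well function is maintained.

The detail to catch is "straight away." Newly cut human slices give a lower stimulation index than slices rested for a day, and even ten-day cultures outscore them. Using them as the reference exaggerates preservation. Short-lived cutting stress could be responsible, as could insulin leakage that raises basal readings, but neither is confirmed.

**Move the baseline.** The essential correction is to culture slices for 24 hours before the first perifusion. That interval works, though it may not be optimal.

**Set up the rest.** Start with coated 35 mm gas-permeable perfluorocarbon dishes, each holding 1 mL of medium and no more than three slices, at 30 °C and 21% oxygen. Use 5.5 mM glucose, 100 µg/mL soybean trypsin inhibitor, 10 µg/mL aprotinin and 10 µg/mL chymostatin, with changes every 8–12 hours. This long-term recipe has no demonstrated advantage for one-day recovery, and transwells may suffice.

**Wash before stimulating.** Allow 60–90 minutes in Krebs buffer containing 3 mM glucose at 37 °C, followed by a 90-minute flush. This does not appear sufficient without the rest.

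**Compare within donors.** Donor variation is large, so refer each later result to its own rested baseline. Give absolute basal and stimulated insulin as well as the index.

**Check other material.** The benefit is established for 120 µm human slices cut on site, but not for diabetic, mouse or shipped tissue. For these, divide consecutive slices from several donors between immediate and rested runs, with matched washout and replicate chambers. For shipments, try 24 hours from arrival. Measure the index and secretion relative to insulin content. Close agreement in both permits immediate testing, whereas wide scatter decides nothing. Weaker responses call for revisiting culture conditions. The comparison cannot identify a cause. If resting lifts the index or the response above basal, adopt the rested baseline.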